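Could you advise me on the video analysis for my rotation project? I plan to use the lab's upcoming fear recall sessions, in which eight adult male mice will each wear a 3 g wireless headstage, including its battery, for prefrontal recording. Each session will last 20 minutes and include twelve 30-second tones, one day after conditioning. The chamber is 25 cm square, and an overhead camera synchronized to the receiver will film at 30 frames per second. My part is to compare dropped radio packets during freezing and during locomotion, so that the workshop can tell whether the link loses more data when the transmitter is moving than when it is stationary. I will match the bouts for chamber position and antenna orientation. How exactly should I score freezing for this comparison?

We would normally score freezing as no movement except breathing for at least a second or two, often using body position or a pixel-change threshold. Here, though, freezing stands in for a stationary transmitter, so we need to ask whether the two could come apart.

Position and antenna orientation could affect reception, but we are already matching those. Synchronization lets us assign packets to bouts, and 30 frames per second is ample for bouts lasting seconds. Grooming and rearing needn't confuse things, because we can leave them out of both categories.

The head is the harder part. A mouse can hold its body still while scanning with its head, and 3 g is a substantial load for its neck. The head might sag and be pulled back up, or the mouse might rest it on the floor. We don't know that either will happen, but a whole-body score could accept small head movements as freezing. We would then have a moving transmitter in our stationary category, which could hide a real effect.

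So let's score freezing with an explicit requirement that the headstage is still. We can track the body centre and two visible points on the headstage, giving us its translation and rotation. We accept a bout when all three stay within a fixed tolerance for at least two seconds, setting that tolerance just above the tracking jitter and breathing motion in clearly motionless clips. For locomotion, we can require both body and headstage to travel above about 3 cm per second for at least a second. We then compare the fraction of expected packets lost in matched bouts within each mouse, treating the eight mice as our replicates.

Before fixing the thresholds, we should review sample bouts from every mouse with the packet record hidden, looking especially for nodding, which an overhead camera sees poorly. A side view in the first session would settle how much we miss.

We can be fairly confident that this will separate moving from stationary periods, probably retaining most conventional freezing, though it cannot exclude vibration too fine or fast for the camera.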